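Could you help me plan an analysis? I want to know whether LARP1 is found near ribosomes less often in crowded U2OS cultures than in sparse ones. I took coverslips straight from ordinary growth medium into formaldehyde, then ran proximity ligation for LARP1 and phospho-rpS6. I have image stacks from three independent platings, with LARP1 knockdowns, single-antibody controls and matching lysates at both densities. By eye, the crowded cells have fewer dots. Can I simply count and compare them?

Yes, you can. The treatment before fixation is worth checking in this assay, because emetine or prolonged, high-dose cycloheximide can reduce a regulator's signal with ribosomes, alongside signs of initiation arrest. Your cells went directly from growth medium into fixative, so no inhibitor had a chance to disturb them. The standard analysis applies.

1. Inspect the controls. Single-antibody coverslips should have few dots, and the knockdowns should fall well below their matching cultures. Confirm the knockdown in your lysates.
2. Code the image names so that you score them blind. Check that acquisition settings match, and use one dot detection threshold throughout.
3. Outline the cells and count dots through each whole stack. Crowded cells often differ in height and spread, so a single plane could mislead you. Exclude cells cut by the image edge.
4. Calculate mean dots per cell for each density in each plating. Subtract the knockdown mean from the same density and plating.
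5. For each plating, calculate (crowded − crowded background)/(sparse − sparse background). A value below one means that crowded cells have less specific proximity signal.
6. Blot the lysates for LARP1, phospho-rpS6 and total rpS6. Crowding can lower rpS6 phosphorylation, and having less of either epitope can lower the count without any change in association. This check matters most for your interpretation.
7. Plot all three ratios and give their uncertainty. Treat the plating as the replicate, since cells sharing a coverslip are not independent.

If the decrease is consistent and the epitopes are steady, report reduced proximity between LARP1 and phospho-rpS6 in crowded cultures. If phospho-rpS6 falls too, report both changes and say that the dots alone cannot separate them. In either case, the assay shows closeness and does not establish direct binding. You can start counting with the images you already have.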